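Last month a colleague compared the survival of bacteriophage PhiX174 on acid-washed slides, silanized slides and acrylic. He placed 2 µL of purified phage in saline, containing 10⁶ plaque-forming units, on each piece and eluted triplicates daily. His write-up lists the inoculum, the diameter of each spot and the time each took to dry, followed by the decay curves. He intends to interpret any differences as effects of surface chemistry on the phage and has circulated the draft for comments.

The spot diameters should have determined the inocula. Merely recording them, or subtracting drying time, leaves the main difference in place. His dose gives about 8 × 10⁴ units/mm² if it spreads over 12 mm², but 4 × 10⁵ if it beads on 2.5 mm². Crowded deposits remain detectable longer, so a water-repellent slide could appear protective without any chemical effect on the phage.

Identical drops with stated densities would suit a paper about splashes. His claim requires a repeat.

He should first obtain the footprint of 2 µL of saline on each cleaned surface from photographs with a scale. Density is concentration × volume / total wetted area, and the slide's dimensions play no part.

The essential change is to start all surfaces at a single density several logs above detection. The best way is to cover the same marked area with the same dose and volume, confirming that the liquid neither pulls back nor runs over. Silanized glass may defeat this, in which case each suspension should be prepared at target density × footprint / drop volume. Total doses and drying times will then differ, and both belong in the report. Each surface also needs a series at tenfold lower density.

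Under constant temperature and humidity, he should sample from deposition until counts drop below detection. He should fit log titer against log time, with curvature allowed and time zero excluded, and give confidence intervals for the crossings of a common detection limit.

A plot of log survival time against log density then addresses his claim. One curve for all surfaces points to density, while separate curves suggest additional material effects.

Finally, he should test two dose and area pairings of equal density on acrylic, expecting similar survival. Matching is an extrapolation beyond glass and coated glass, and drying speed may still contribute. His conclusions should exclude porous, dirty and permanently wet surfaces.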